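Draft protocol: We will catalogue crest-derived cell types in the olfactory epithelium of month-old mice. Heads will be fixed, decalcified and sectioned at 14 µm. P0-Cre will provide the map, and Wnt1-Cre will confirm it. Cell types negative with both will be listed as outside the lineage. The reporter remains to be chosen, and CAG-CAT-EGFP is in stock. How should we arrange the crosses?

Comments: The exclusion rule treats two results as independent, although they may share their weakest component. Any error there would appear in both. Optical readings of muscle oxygen at two detector spacings, for example, can agree while both understate the fall during exercise, probably because both sample overlying fat.

A single reporter would stand between you and both lineages, and could shorten your catalogue. CAG-CAT-EGFP can label neighbouring cells yet miss receptor neurons under either driver, while P0-Cre with ROSA26-lacZ reveals some. Experience across labs is uneven, so build in a check.

1. Cross P0-Cre to both reporters, and score neurons with ROSA26-lacZ.
2. Detect both with antibodies, against Cre-negative controls.
3. Using germline Cre, verify near-complete labelling of each cell type at one month.
4. Verify recombination at the stage when your drivers act.
5. Cross Wnt1-Cre to the validated reporter, and accept negatives only for cell types that pass both checks.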